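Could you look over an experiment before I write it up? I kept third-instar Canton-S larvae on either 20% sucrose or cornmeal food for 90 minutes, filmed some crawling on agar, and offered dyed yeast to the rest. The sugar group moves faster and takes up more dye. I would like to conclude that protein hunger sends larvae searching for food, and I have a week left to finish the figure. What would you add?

Spend the week finding out whether water alone removes the speed difference. Your solution is 200 g/L divided by 342 g/mol, or 0.58 M, which pulls water out of larvae. Expect them to drink about twice as much as usual. Their yeast intake supports protein appetite, but cannot tell you why they hurry.

Start by moving sucrose-treated larvae onto plain water for 15 minutes. Film them alongside fed larvae and larvae left on sucrose for those extra minutes. Rinse everyone quickly and identically, because a long wash could itself relieve thirst. Crawling should return to roughly the fed level. Since water supplies no protein, that recovery points to water balance, and any leftover difference may be nutritional.

Next, run the yeast assay on fresh larvae from the same three treatments, since appetite needs its own rescue test. Measure drinking too. Finally, add 20% sucrose to complete food, where normal yeast intake would tie the appetite to missing protein.

If time runs out, write that the faster crawling may reflect thirst, possibly alongside protein hunger, and that your design cannot separate them.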